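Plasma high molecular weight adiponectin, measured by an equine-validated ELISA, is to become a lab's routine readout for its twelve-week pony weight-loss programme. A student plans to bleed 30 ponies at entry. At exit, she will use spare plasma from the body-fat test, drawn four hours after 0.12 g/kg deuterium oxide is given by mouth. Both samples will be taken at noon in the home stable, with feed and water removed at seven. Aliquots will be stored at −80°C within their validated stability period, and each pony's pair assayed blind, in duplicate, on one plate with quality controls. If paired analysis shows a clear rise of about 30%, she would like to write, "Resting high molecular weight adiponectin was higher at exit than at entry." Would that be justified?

If resting adiponectin really rises, she'll see higher exit values within ponies. But could she get the same result with no resting change? The exit sample follows a deuterium dose and the entry sample doesn't, so let's start there.

A pony is roughly 60% water, so 0.12 g/kg adds about 0.02% to its body water. That's far too little for dilution or isotope effects to shift either secretion or antibody binding appreciably. Being dosed might briefly upset the pony, but adiponectin is an abundant protein whose circulating pool turns over slowly. A little handling at eight isn't a plausible source of a 30% rise by noon.

Could going without water concentrate the plasma? Perhaps slightly, but feed and water are withdrawn for five hours on both occasions. Sampling at noon in the home stable also matches time of day and avoids transport.

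Then there's the freezer. Entry samples wait twelve weeks longer, and any decay would look like a rise, but they stay within validated stability. The exit plasma being spare doesn't itself alter the protein, and it is aliquoted and stored the same way. Each pair shares a plate and is assayed blind, which deals with plate differences and reader bias.

What about season? Twelve weeks could change adiponectin regardless of weight loss, and without a comparison group she couldn't separate the two. But her sentence only says that it was higher at exit, which would be true even if season were responsible.

So I can't find a credible way for this design to manufacture a rise that large. If the paired result is clear, her sentence is justified, and she can go ahead as planned.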